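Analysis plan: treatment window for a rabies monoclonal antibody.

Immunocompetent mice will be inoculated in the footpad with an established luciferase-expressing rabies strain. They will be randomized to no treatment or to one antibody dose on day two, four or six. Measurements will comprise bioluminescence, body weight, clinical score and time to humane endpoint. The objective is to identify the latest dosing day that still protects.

Survival in such experiments reflects both deaths prevented and deaths postponed. With some lyssaviruses, replication can continue at the inoculation site in treated mice with clear brain scans, followed by a brain surge two to three weeks after dosing. For one rabies strain at least, occasional deaths occur in weeks five to ten. Scoring when controls die could therefore overstate the window. Published outcomes are inconsistent across labs, so durability will be tested directly.

1. All treated mice will be weighed and scored through day 100, whatever their scans show.

2. Footpad, spine and brain imaging will begin on day three. It will run three times a week for two weeks, then weekly until at least two successive sessions are negative everywhere.

3. Each dosing day will have its own survival curve, with proportions and confidence intervals at the last control death and at day 100.

4. Mice declining late will undergo brain quantitative RT-PCR. Loads similar to those in sick untreated mice will define delayed disease, since low positives also occur in healthy survivors. Groups without late decline will be reported as durably protected through day 100, at their observed survival rate.

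5. Because scans miss low burdens, any clearance claim will require terminal brain RT-PCR. Residual RNA will not be taken as proof of infectivity or future relapse.

6. Earlier doses are expected to perform better. The opposite ordering will require replication in larger groups, and no result will be used to support delaying human prophylaxis.

7. Protection will not be attributed solely to neutralization without additional arms testing mice that lack adaptive immunity and an equally neutralizing Fc-disabled antibody.

The reported window will end at the latest dosing day whose day-100 survival meets the protection threshold fixed before randomization.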